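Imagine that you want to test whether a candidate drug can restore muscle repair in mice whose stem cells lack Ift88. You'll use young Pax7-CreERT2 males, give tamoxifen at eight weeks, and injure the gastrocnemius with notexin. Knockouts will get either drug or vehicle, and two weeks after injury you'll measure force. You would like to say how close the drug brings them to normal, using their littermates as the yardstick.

Your answer depends on which littermates you call normal. Choose Cre-positive +/+ animals, given the same tamoxifen and the vehicle, and put the flox/+ mice in a column of their own. People habitually trust heterozygotes, but here they land between wild type and knockout, both in stem cell ciliation and in the strength they get back.

Now do the arithmetic. Convert each force to a percentage of that mouse's baseline. The fraction rescued is the gain from the drug divided by the gap between controls and vehicle-treated knockouts. Let heterozygotes into the controls and that gap narrows, so a drug that only reaches the heterozygote level could look like nearly a cure.

Why should a mouse with one good copy fall short? These stem cells seem to be sensitive to the dose of Ift88. It is tempting to add that having fewer cilia causes the weakness, but that link has yet to be shown. The shortfall is there either way, so measure your rescue against the +/+ mice alone.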